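**Reconstitution can hide a missing cluster ligand**

When you test suspected iron-sulfur cluster ligands by mutagenesis and then reconstitute the protein, a single variant can look almost normal. In Thermotoga maritima LarE, which has an oxygen-labile, three-cysteine [4Fe-4S] site, replacing any one of those cysteines with alanine leaves near-wild-type 410 nm absorbance after anaerobic reconstitution. About two-thirds of the activity signal also remains in a coupled assay. Relying on single variants could therefore make you dismiss a real ligand or choose an active protein as your negative control.

The spectral defect is clear before reconstitution: straight after aerobic purification, single variants have about half the wild-type A410/A280. Variants lacking two of the three ligands have greatly reduced activity, and the triple has almost no activity or as-purified cluster peak.

**Why the spectra converge**

The reconstitution procedure (anoxic incubation with DTT, excess iron and a sulfur source, then desalting) probably fills sites that are poorly occupied after aerobic purification, although nonspecific iron-sulfur material could also supply the absorbance.

**Testing a three-cysteine site**

Purify wild type and variants identically, and compare A410/A280 immediately at 100 μM protein. Match their air exposure, because even wild-type LarE loses absorbance in air. Reconstitute and desalt them in parallel, then record spectra again.

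Keep the reconstituted proteins anoxic, and assay each single variant against a wild-type dilution series and a no-enzyme blank. The coupled LarE assay is nonlinear in enzyme amount, so two-thirds of the signal need not mean two-thirds of the true activity.

If clear activity remains, make the pairwise doubles and the triple, and look for progressive loss. Use the triple as your candidate negative control. Check that it folds, and reconstitute it to see how much absorbance appears without the three cysteines.

**Beyond LarE**

Hepatitis B virus HBx also incorporates its cluster despite single ligand substitutions, and abolishing binding requires replacing all its ligands. Don't assume that LarE's retained activity carries over to other three-cysteine enzymes, four-cysteine sites or function in cells.

**When one substitution is enough**

Single variants suffice to reveal the spectral defect in as-purified LarE, though that defect alone doesn't prove a residue is a ligand. In any protein, a single variant that shows no cluster peak and only background activity after reconstitution is a valid negative control under those conditions, provided wild type treated alongside has its cluster and is active. If yours passes that check, use it. If it stays active, test the doubles and triple before ruling out the residue as a ligand.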